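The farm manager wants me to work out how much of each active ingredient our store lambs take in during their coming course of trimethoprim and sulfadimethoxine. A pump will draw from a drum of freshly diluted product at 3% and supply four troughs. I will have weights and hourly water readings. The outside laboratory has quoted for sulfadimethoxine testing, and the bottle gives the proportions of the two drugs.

I need a quote for trimethoprim too. The bottle's proportions may not survive the plumbing: trimethoprim can drop to around a twentieth of target while its partner holds up, even when the drum looks perfectly mixed. That figure rests on little evidence, so I cannot use it as an adjustment.

I will test several troughs for both drugs before each refill and about 1, 4, 8 and 12 hours later. Each daily dose will be that drug's own concentration (mg/L) times intake (L/kg), added across intervals. Anything unmeasured stays "not determined".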